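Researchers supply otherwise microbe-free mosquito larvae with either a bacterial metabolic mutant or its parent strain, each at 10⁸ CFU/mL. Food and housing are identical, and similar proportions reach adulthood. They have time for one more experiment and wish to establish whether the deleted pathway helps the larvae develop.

**1. Retesting at about 10³ CFU/mL comes first, but why?**

Heavy inocula probably supply ready-made nutrients that conceal metabolic defects, however precisely you measure. Small inocula must grow on the diet. Run both strains at both doses.

**2. What must be checked?**

Confirm that the parent supports development at the low dose. Plate water and fourth instars to verify that the mutant proliferates and colonises equally well.

**3. What would reveal a hidden contribution?**

Look for fewer adults only at the low dose, despite normal counts. Evidence is limited to fatty acid degradation, so other pathways need this test.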